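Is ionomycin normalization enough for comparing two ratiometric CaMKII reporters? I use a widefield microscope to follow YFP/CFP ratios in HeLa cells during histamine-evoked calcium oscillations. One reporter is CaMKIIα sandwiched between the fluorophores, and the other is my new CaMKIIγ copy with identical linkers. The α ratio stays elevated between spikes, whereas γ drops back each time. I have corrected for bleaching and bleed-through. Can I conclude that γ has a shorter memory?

You cannot yet, because that memory depends on phosphorylation between neighbours in a holoenzyme. If your tags keep γ from assembling, it should reset between spikes whatever the native kinase does. Dividing by the ionomycin response only rescales the trace.

Identical linkers offer no guarantee. The lifetime sensor Green Camui assembles as α but appears partly unassembled as β in cell lysate. That does not prove anything about γ, but ratio imaging is open to the same problem.

Express each reporter separately, along with α and γ carrying just one fluorophore. Run cleared lysates on Superose 6 with a fluorescence detector set for your tag. Look for a main peak near the matching reference and quantify anything later, using a denaturing gel to distinguish clipped protein from unassembled subunits. Also mutate the γ autophosphorylation site. If the trace barely changes, your reporter may never have sustained its activity.

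Should you find excess small species, redesign the linkers or coexpress untagged γ, verify the size, and repeat the histamine experiment. Until then, you have a reporter difference that assembly might explain.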